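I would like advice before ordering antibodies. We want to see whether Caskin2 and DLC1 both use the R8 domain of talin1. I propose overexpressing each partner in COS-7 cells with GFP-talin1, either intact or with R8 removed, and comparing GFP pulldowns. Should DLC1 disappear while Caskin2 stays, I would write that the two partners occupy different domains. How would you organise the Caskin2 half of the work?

Removing R8 actually increases Caskin2 recovery in this COS-7 assay, for reasons still unresolved, yet R8 binds Caskin2 directly. A surviving band therefore cannot separate your partners.

Include a GFP-only bait, and give all three baits either normal Caskin2 or Caskin2 lacking its binding motif, residues 1183–1202. Match the inputs and express recovery per unit of captured bait. Binding that requires the motif calls for a fragment search for further sites, while binding without it suggests stickiness or a second interface. Base your statement about R8 on testing the isolated domain.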